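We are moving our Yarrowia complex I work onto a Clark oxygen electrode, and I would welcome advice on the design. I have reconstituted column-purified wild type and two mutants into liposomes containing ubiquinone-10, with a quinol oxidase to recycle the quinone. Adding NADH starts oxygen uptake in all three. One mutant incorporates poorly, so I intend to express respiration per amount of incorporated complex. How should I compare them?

Drive the liposomes with deamino-NADH. Your electrode registers quinol from any source, including NDH2, an alternative NADH dehydrogenase that sometimes survives nickel and size-exclusion purification. With NADH, it can make a dead mutant appear to respire and resist piericidin, whereas it scarcely oxidizes deamino-NADH.

Record each sample with 200 µM deamino-NADH, then add 1 µM piericidin A. Run NADH separately to reveal carryover. Take inhibited wild type with deamino-NADH as your baseline. Unless the poorly incorporated mutant clearly exceeds it, leave its rate unnormalized, because dividing by low content only amplifies background.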